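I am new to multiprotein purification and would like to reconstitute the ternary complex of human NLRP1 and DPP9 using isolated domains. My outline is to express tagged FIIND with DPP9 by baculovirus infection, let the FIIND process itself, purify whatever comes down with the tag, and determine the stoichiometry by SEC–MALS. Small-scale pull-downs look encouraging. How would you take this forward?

Add a separate UPA construct to your infection. Put SUMO directly before residue 1213, with no linker, and the insect cells will remove it to reveal the terminus that inserts into DPP9.

You need this because the complex contains both a complete FIIND and a lone UPA. Self-processing cuts the FIIND backbone but releases very little UPA. Your outline would still give attractive pull-downs and preparative traces, since FIIND itself binds DPP9 with a Kd of about 2–4 µM. That pairing comes apart on the analytical column, however, and you would mostly measure unbound DPP9.

Use GST–FIIND covering residues 1064–1376, preferably M1184V to keep it monomeric. Capture the complex, cut away the tag, and collect gel filtration fractions clear of aggregates and oligomers. Load these for SEC–MALS at 0.5–1 mg/ml, and analyze each half of the expected double peak. A leading mass of 250–265 kDa fits a DPP9 dimer carrying one FIIND and one UPA, while 190–200 kDa indicates the dimer alone. Labs do not all agree on this behavior, so run your original outline alongside as a control.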